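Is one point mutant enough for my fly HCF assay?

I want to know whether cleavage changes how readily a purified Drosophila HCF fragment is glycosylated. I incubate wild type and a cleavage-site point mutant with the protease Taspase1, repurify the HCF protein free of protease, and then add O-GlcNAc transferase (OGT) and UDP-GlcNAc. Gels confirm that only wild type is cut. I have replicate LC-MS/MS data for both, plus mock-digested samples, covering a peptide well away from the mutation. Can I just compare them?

**Best answer:** Yes, your point mutant is a suitable control.

Cleavage-site mutants become misleading when one enzyme both cuts and modifies the substrate. Human OGT does this to HCF-1, where replacing the cleavage-site glutamate leaves a tight, uncleavable binding site. Nearby glycosylation drops, probably because the enzyme is held there. In that system you would block cleavage by disrupting docking and confirm by deleting the repeat.

Your cutting is done by Taspase1, which is gone before OGT arrives. The mutated site is not one that OGT docks on to cut, so there is no reason to build those extra constructs.

For each sample, divide the signal of each glycoform by the summed signal of all forms of that peptide, including the unmodified one. Then compare protease-treated wild type with the treated mutant, judging the difference against the spread among replicates. Your mock digests provide the routine check that the two proteins behave alike when neither is cut. If they do, a difference that appears only after digestion supports an effect of cleavage.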